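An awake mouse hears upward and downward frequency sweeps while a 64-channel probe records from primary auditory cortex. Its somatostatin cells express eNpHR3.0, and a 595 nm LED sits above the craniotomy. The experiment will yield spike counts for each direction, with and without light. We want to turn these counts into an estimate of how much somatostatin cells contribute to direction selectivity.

Each count arises from subcortical input, amplified by recurrent excitation and restrained by inhibition. Somatostatin cells appear to trim the recurrent part, especially for the non-preferred direction.

Call the preferred response P and the other N, so that selectivity is (P − N)/(P + N). In a simplified picture, light releases extra activity R in the non-preferred direction. For modest R, selectivity falls to (P − N − R)/(P + N + R). The measurable effect therefore depends on there being normal recurrent activity to release.

One might try to maximize R with more light. However, inhibition also stabilizes the network, and excessive suppression can abolish sound responses and leave irreversible bursting. R may then approach zero, making the two expressions equal. A bright calibration series could thus erase the effect before the first trial, however carefully later trials are alternated.

The procedure follows from this.

1. Because the original state may be unrecoverable, record spontaneous and evoked activity before any illumination, and confirm that firing is sustained.
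2. Because no safe threshold is known, approach from below. Give brief, dim pulses in silence, and fix the intensity at the first clear rise in firing. Around 1–3 mW/mm² at the surface may suffice.
3. Because brightness is not silencing strength, measure 100 × (on − off)/off for spontaneous population firing, accepting 25–100%.
4. Because cortex seems to contribute less at extreme sweep rates, include 5–40 octaves/s. Interleave trials, with light from 500 ms before onset to 300 ms after offset.
5. Because light raises background firing, subtract each condition's own 200 ms presound baseline and zero any negative responses. Compare |U − D|/(U + D) for upward and downward responses U and D. Expect a partial drop, since some selectivity may be inherited.
6. Because both trial types share any lasting change, compare light-off rates, burstiness, and responses before calibration, after it, and at the end. A persistent shift makes a null uninformative.

This masking argument is an inference from one lab's unquantified observation. Bright light has given different outcomes elsewhere, so use step 6 to test your own preparation.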